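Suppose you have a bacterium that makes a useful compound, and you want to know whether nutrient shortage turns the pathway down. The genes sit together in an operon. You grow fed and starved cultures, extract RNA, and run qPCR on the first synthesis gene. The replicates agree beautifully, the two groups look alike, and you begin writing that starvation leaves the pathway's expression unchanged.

What have you actually learned about? One gene. Its neighbors could be rising or falling, because transcription can start or stop inside an operon, and different stretches of RNA can decay at different rates. Your beautiful replicates say nothing about that.

So go back to your cDNA and give every gene its own amplicon. Follow both groups through starvation and refeeding, at the same hour daily, measuring compound per cell and a stress indicator too.

For each gene, subtract the mean reference Cq from its Cq. That is ΔCq. With near-perfect efficiency, fed ΔCq minus starved ΔCq is your log2 fold change. Plot each gene with confidence intervals, and please don't average them, since opposite responses cancel. Then fit gene, treatment, time and their interactions, with culture and RNA sample as random effects. Interactions containing both gene and treatment signal disagreement.

We have little evidence on how common this is, so check your own strain. Until you have, your sentence names the gene you measured and says that the others may differ.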